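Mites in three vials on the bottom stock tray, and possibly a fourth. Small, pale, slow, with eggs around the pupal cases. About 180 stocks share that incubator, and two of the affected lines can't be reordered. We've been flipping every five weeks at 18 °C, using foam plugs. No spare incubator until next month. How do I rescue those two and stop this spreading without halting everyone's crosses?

Those sound like food mites, and rapid transfers should save both lines while everyone's crosses carry on. Today, bag and freeze the infested vials you can replace, treating the doubtful fourth as positive. Move the rest of that tray to another room, standing it in a shallow moat of soapy water. Room temperature is fine for quarantine and speeds up the rescue.

For the two precious lines, check adults under the scope and put 10 to 20 mite-free ones on fresh food, in duplicate if you can. Flip daily for four or five days to shed hitchhikers, then let them lay in the last vial. Keep the originals and early transfers in a separate moated box until you have larvae, then freeze them. If adults are scarce or mites persist, brush some pupae clean in water and move them to fresh food. The fallback is to dechorionate embryos in 50% household bleach for about two minutes, rinse well and rear those. Keep both lines quarantined for two clean generations.

Inspect the other stocks this week, nearest trays first, looking around pupal cases and plugs. Clean the incubator one shelf at a time with hot detergent followed by 70% ethanol, so it can stay running, and keep crosses in their own clean trays on top. Clean the pads, brushes and benches too, and always handle quarantined flies last, with their own brush.

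Old cultures are where mites build up, so flip every three weeks or so, once new adults are out, for the next couple of months, then every four. Freeze the spent vials promptly. Mites can get past foam, so switch to dense cellulose acetate plugs or tight cotton. Recheck weekly, and if they turn up on other trays, put those through the same rapid transfers. Once the two lines are clean, keep a backup of each in another room or lab.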